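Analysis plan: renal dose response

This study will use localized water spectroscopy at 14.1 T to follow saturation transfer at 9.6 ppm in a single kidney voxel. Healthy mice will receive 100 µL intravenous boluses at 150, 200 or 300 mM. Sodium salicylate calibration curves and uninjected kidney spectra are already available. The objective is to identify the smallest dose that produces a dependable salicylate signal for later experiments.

Include freshly dissolved aspirin DL-lysine alongside sodium salicylate at every molar dose, and select the agent from the responses in living animals. Titrating salicylate alone would assume that injecting the detected molecule gives the most signal. Aspirin is silent until hydrolyzed, but esterases accomplish this in minutes, and its delivery appears better. At the top dose, it may give about threefold greater renal contrast with a quicker onset. That dose, approximately 240 mg/kg of aspirin, requires a tolerability check.

We will verify the water frequency, then record baselines and 70 minutes after injection, applying 6 µT for 3 seconds every 10 seconds at alternating ±9.6 ppm offsets. Transfer is defined as 1 − Mz(+9.6 ppm)/M0, using saturated and unsaturated water peak areas. The primary endpoint is its increase over baseline at minutes 30–40, when both agents should peak. We will choose the lowest tolerated dose that consistently exceeds baseline fluctuation.

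Because the advantage is thinly documented, we will estimate it separately at each dose, with T1 measurements and lysine-only controls.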